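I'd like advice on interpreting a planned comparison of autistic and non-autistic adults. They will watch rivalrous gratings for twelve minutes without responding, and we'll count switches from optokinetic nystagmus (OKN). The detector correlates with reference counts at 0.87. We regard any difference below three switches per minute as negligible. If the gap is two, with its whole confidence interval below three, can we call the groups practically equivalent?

Most readers would ask whether the groups differ in their readiness to report a switch, but your participants make no responses.

My concern is that you are holding a machine's count against a threshold defined in real events. If a machine adds similar numbers of phantom events for everyone, these cancel in a subtraction. If it also overlooks a fraction of genuine events, it removes that fraction of the difference. Neither error need spoil its correlation.

Should your detector catch 60% of switches, for example, a measured gap of two would mean a true gap of about 3.3. You would declare equivalence for a difference above your own limit.

OKN estimates tend to run too high in slow switchers and too low in fast ones, probably through this combination of errors. The evidence is narrow, so you need your own coefficients. Add reported rivalry and replay with physical reversals for slow and fast switchers from each group. Fit OKN rate against reference rate to obtain slope h and intercept f, remembering that these may shift under passive viewing. Shortening the filter is no substitute, because the misses needn't be brief percepts.

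Compare coefficients, blinks and tracking loss between groups. Divide the gap by h if they agree, and otherwise correct each group with (rate − f)/h. Bootstrap observers through both stages, and claim equivalence only if the corrected interval stays within three.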